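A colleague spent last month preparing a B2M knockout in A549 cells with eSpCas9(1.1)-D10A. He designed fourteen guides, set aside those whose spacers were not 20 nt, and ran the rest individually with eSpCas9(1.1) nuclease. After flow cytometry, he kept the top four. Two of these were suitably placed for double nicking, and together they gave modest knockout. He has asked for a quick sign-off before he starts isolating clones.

The chosen pair may be usable, but his two filters could have removed a much better one. Neither spacer length nor nuclease activity justifies rejecting a nickase guide. Extended, truncated and otherwise mediocre guides can work well when paired under the corresponding D10A enzyme. This is known from plasmid work at only a few targets, so he needs to test it at B2M.

I recommend returning to all fourteen designs and forming every PAM-out pair on opposite strands within approximately 100 bp. He should screen these directly with eSpCas9(1.1)-D10A in three independent transfections, including his current pair. Total DNA should stay constant, with non-targeting and one-guide wells as controls. The one-guide wells cannot rank candidates, since a lone nick gives little knockout.

Each well's score is its B2M-negative fraction at about day 10, minus background, all divided by its transfected fraction at about day 3. A guide is out only if all its pairings clearly trail. Cloning can begin once the leading pair has held up on repetition and sequencing across both nick sites.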